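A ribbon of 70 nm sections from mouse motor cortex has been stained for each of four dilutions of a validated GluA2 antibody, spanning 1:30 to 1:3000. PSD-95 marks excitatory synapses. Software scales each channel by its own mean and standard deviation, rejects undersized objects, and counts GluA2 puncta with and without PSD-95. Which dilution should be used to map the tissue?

Choose a dilution that keeps detected synapses per unit volume near their maximum. The reason follows from how the counts arise.

Suppose a volume V contains S synaptic and E nonsynaptic sites that the antibody can label. At a given dilution, proportions a and b of these are detected. Synapse density is then D = aS/V, and synaptic fraction is F = aS/(aS + bE).

If nonsynaptic puncta were fixed background, bE would stay constant and F would collapse as a fell. For validated antibodies under normalized, size-filtered detection, however, both populations dwindle at similar rates. Setting b ≈ a gives F ≈ S/(S + E). Detection efficiency cancels out of F but remains in D.

Thus a hundredfold dilution can leave F nearly unchanged while D falls, typically two- to eightfold. Calculate both for every ribbon, and sacrifice D only for a substantial gain in F. The same cancellation makes F the main measure for comparing GluA2 antibodies.

The approximation b ≈ a has limited experimental support, so check that your F values really are level.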